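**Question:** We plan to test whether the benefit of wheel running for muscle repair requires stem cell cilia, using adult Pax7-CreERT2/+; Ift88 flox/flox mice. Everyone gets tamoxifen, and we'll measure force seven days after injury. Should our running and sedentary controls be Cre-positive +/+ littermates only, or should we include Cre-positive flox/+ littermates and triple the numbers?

**Best answer:** Your extra controls would undergo half the manipulation. Whenever a reference has some activity in the treatment's direction, the contrast narrows. Immunologists meet this with a negative-control protein that leaves T cells quiet on a plate, yet can inexplicably activate them at high doses with dendritic cells.

Here, flox/+ mice would pull control recovery towards the knockouts. If running works through cilia, they might also benefit less from it, hiding the dependence you're after.

Take the first option. Losing a single Ift88 allele in these cells can lower ciliation and regeneration, though by an uncertain amount, so pooling understates the knockout effect. Use tamoxifen-treated, Cre-positive +/+ controls in both exercise conditions, and analyse any heterozygotes as their own partial-loss group.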